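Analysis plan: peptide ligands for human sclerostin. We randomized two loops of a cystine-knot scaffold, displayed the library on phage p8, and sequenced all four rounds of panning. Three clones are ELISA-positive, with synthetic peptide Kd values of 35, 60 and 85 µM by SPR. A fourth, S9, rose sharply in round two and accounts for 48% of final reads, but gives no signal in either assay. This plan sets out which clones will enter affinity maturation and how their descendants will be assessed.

We will advance both S9 and the 35 µM binder. Requiring a positive assay could eliminate our best parent, because repeated multivalent selection can enrich binding too weak for ELISA or SPR. Starting affinity also need not predict room for improvement. S9 will be recorded as "strongly enriched, binding unconfirmed, provisional parent."

We will first titrate S9 phage to find a usable signal and add a confirmed peptide as competitor. Inhibition will suggest an overlapping site, while its absence will leave another site possible.

Next we will map S9 by selection, which needs no measurable Kd. Every non-cysteine position, including those in loops never randomized, will be replaced individually with an NNK codon. The pooled variants will be sequenced before and after two rounds of panning. For each amino acid at each position, with starting frequency F0 and final frequency F1, gains will be scored as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. Conserved positions may support binding or folding, and preferences in untouched loops will suggest additional contacts. We will drop S9 if recovery and preferences are unchanged without sclerostin.

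Each untouched loop will then be fully randomized in its own library, with the original binding loops fixed. These libraries will stay on p8, since monovalent display can lose weak binders.

About ten improved clones will move to monovalent p3. Those with ELISA signals above twice background will seed libraries with promising secondary loops fully randomized and the original loops softly randomized (70:10:10:10 nucleotide mixtures, about 50% mutation per residue). If none passes, we will continue on p8 or switch parents.

Several descendants will be measured by SPR as folded synthetic peptides, since similar ELISA signals can hide very different affinities. Evidence for advancing clones like S9 is limited and a growth artifact remains possible, so the confirmed parent will proceed in parallel.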